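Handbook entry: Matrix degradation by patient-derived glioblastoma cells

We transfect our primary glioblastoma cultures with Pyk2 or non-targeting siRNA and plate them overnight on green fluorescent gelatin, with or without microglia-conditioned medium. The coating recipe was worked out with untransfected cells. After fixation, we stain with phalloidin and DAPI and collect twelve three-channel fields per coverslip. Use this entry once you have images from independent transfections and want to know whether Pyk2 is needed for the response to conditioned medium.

Gelatin goes dark both where cells digest it and where they pull it off the glass. Pyk2 knockdown can make cells tear a coating that holds under controls. A threshold counts those tears as digestion, which can hide or reverse an inhibition.

1. **View raw gelatin beside phalloidin in every condition, before flattening or thresholding.** Damage may depend on both siRNA and medium, so controls cannot vouch for the other groups.
2. **Classify gaps blind, using written rules.** Dark dots or patches without bright borders, often near actin puncta, suggest digestion. Sharp gaps adjoining bright, bunched or wrinkled gelatin suggest tearing, especially beside strong stress fibers. Do not assume that gaps outside cells are digestion trails.
3. **Outline tears and folds, and exclude them from the background estimate and degradation mask.** This matters most, because one tear can rival all the digestion in a field. Size filters are unreliable because digested spots merge.
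4. **Set one threshold using intact gelatin and clear digestion.** For each coverslip, divide degraded area by the number of nuclei. Take both from the same scorable regions so that excluded cells do not dilute the result.
5. **Report the percentage of cells with actin puncta over degraded spots.** Keep both measures, since area can change while this percentage holds steady.
6. **Report torn area and the fraction of cells excluded per condition.** Compare results with and without exclusion across transfections, because you may have removed the most affected cells. Call a condition unquantifiable if tears and digestion are inseparable.

The evidence for tearing is qualitative, and these rules are unvalidated. Check doubtful gaps by repeating with the metalloprotease inhibitor GM6001, which should largely remove digestion but leave tears. Cortactin or Tks5 staining helps confirm invadopodia. If tearing dominates, pilot shorter incubation or stronger crosslinking across all conditions. If no condition has folds or tears, threshold normally.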